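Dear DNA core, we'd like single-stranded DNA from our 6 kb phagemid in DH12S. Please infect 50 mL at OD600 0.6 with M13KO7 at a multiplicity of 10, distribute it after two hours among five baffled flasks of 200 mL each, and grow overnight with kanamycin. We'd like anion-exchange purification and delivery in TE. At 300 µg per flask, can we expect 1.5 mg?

Thanks for the request. Your calculation credits a litre of culture with the productivity of the small portion actually treated. Multiplying cells needn't multiply their output, which possibly weakens with each division. Here you would infect a twentieth of the cells that your estimate requires, so you could receive far less than 1.5 mg, or nothing detectable.

DH12S yields with M13KO7 can depend on the number of cells infected initially. Your density is right, since infecting at 0.05–0.1 can give several-fold less, but the dilution is risky and extra helper won't offset it.

We propose growing all five flasks to 0.6, adding 3 × 10¹¹ pfu to each, and leaving them undiluted. As this finding hasn't held in every lab, please include a small culture diluted your way, and review our gel of particles from 1 mL of each before we purify.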